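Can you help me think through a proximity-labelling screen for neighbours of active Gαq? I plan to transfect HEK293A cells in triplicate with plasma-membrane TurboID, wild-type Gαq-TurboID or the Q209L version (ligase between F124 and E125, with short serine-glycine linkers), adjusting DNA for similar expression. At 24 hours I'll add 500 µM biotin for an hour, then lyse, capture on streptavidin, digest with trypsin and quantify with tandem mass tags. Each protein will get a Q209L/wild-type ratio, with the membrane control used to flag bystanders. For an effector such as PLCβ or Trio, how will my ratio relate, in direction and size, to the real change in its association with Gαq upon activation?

TurboID releases reactive biotinyl-AMP, which tags accessible lysines within roughly 10 nm. A protein's signal therefore reflects how much time it spends near the ligase, accumulated over the labelling period. Q209L hydrolyses GTP very poorly and stays largely active, whereas unstimulated wild-type Gαq is mostly GDP-bound. PLCβ and Trio strongly favour the active form.

The comparison needs Gαq to keep working with a roughly 35 kDa enzyme inside it. If the insertion prevented folding or covered the effector surface, both fusions would label only bystanders and the ratios would sit near one. However, residues 124 and 125 lie in an exposed loop of the helical domain, an established position for inserting fluorescent proteins while preserving Gαq signalling. Effectors bind mainly to switch II and the α3 helix in the separate Ras-like domain. Your flexible linkers give the ligase room, the termini remain free for membrane attachment and receptor coupling, and both variants carry the same insert. There is little reason to expect it to erase the difference between states.

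With expression matched, an effector recruited on activation should therefore give a Q209L/wild-type ratio above one, provided it is detected, and should also be enriched over the membrane control.

The size will usually be smaller than the real fold change in association. Wild-type samples include labelling from chance encounters and basal activity, and co-isolated peptides compress tandem mass tag ratios. As a rough illustration, a tenfold rise in specific labelling, from 1 to 10 units over a shared background of 4, reads as 14/5, or 2.8-fold. Expect PLCβ and Trio to move in the correct direction, with ratios that mark them as neighbours of active Gαq while probably understating their recruitment.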